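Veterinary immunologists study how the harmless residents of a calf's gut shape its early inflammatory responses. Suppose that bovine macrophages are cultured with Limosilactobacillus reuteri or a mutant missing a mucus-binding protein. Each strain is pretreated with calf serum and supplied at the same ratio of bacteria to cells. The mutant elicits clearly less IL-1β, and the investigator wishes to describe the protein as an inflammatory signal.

The ratio supplied does not fix the dose that macrophages take in. A poorly ingested mutant can make its missing protein seem more stimulatory than it is. Conversely, a mutant ingested in excess, as can happen after opsonization, can make a real contribution shrink or vanish.

Compare the strains side by side, both untreated and opsonized. After a brief spin and half an hour of contact, treat for an hour with an antibiotic effective against both. Wash, lyse and plate, expressing recovered bacteria as a percentage of the plated inoculum. Because rapid killing lowers this figure, check it by staining before and after permeabilization. Use companion wells for later IL-1β and viable counts.

Next, establish whether ingestion matters, since bacteria may signal from outside and opsonization may itself curb secretion. Use several inocula and compare cytokine where intracellular loads coincide. A deficit that persists supports a contribution beyond entry, whereas one that disappears points to uptake. Alternatively, inhibit ingestion of both strains with cytochalasin D and confirm the inhibition. Unaltered secretion then argues against an uptake explanation.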